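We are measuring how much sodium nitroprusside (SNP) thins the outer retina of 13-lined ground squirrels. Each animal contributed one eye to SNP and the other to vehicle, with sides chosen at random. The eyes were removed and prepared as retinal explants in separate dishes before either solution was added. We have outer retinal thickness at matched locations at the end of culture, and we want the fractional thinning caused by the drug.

Start with what determines each final thickness. Both retinas of an animal begin at roughly the same thickness, B, and culture alone leaves a fraction k of it. Suppose SNP removes a further fraction t from the treated retina and c from its partner. The measurements are then T = Bk(1 − t) and V = Bk(1 − c), so

1 − T/V = 1 − (1 − t)/(1 − c).

This recovers t when c is zero. In a living squirrel that condition can fail, because a damaging intravitreal dose of SNP can also injure the opposite eye. Such an experiment needs baseline scans and separate vehicle-only animals.

Here, the retinas were out of the animal and in separate dishes before they met the drug. Treating one could not affect the other, so c = 0 and the expression reduces to t = 1 − T/V.

Go ahead with the ordinary paired analysis. Average the locations within each explant, calculate 1 − T/V for each squirrel, and report the mean and its confidence interval across animals.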